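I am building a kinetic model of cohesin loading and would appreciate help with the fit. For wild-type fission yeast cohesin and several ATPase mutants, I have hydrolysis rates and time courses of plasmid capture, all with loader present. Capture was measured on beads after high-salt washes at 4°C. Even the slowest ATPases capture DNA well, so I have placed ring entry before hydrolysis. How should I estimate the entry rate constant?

Remeasure the product before fitting, because your curves may add two species together. One is loaded cohesin. The other is a prehydrolysis intermediate that encloses DNA between the loader and Smc3. Both survive cold salt, and both release linearized DNA. Slow ATPases can accumulate the intermediate, which would make entry appear independent of hydrolysis however good the fit.

Quench each time point in cold 750 mM NaCl, then capture and wash without nucleotide. Put half the beads in 500–750 mM NaCl at 32°C for 60 minutes to clear the intermediate, and keep half in that buffer on ice. Wash again and quantify both as fractions of input, correcting for the split and no-nucleotide background.

Fit completed loading to the warm curve, and fit the sum of intermediate and loaded cohesin to the cold curve. Their difference can overstate the intermediate, because warming may also remove some loaded complexes.

Your mutants may differ in stability, so check the incubation length for each, using wild type with ATP and with ADP·BeF₃ as references. Only then compare orders of steps and estimate the constant.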